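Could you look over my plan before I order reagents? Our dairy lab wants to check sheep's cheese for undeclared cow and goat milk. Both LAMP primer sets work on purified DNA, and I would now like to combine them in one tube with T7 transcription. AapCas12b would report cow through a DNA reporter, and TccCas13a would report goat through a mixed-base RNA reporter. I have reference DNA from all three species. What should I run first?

Start with abundant cow DNA alone in the complete mixture, and compare the goat channel with a no-target tube. Activated AapCas12b can cut RNA reporters, including your mixed-base one, so cow milk could produce a false finding of goat. Blanks miss this because Cas12b stays inactive in them. Some laboratories see this interference and others do not, so let your own test decide.

If the goat channel stays flat, keep your design. If it rises, and still does so without Cas13a, move goat detection to HheCas13a with a poly(U) reporter, which AapCas12b spares. HheCas13a does not always give usable one-pot signal, so screen primers and guides and confirm that it does before committing. TccCas13a is then suitable only for an internal control.

Begin the revised assay at 56 °C for one hour with 80 nM of each enzyme–guide complex, 4 µM poly(T) DNA reporter and 1 µM poly(U). Run a blank, cow, goat and both together. Accept it only if abundant cow DNA leaves the goat channel at baseline.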